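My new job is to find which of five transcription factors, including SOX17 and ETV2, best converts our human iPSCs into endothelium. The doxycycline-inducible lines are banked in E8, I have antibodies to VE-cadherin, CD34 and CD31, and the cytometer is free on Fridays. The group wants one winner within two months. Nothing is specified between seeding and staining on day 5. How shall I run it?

It's tempting to fill that gap with the simplest recipe and use it five times. But I'm being asked about the candidates' abilities, and all I can ever measure is a candidate and a recipe together. If they respond differently to the recipe, my arbitrary choices end up disguised as their properties.

Say I seeded once and used LaSR basal. SOX17 could show under 5% VE-cadherin, where sparse replating can give about 44%. ETV2 could show about 30% conversion, where plain DMEM/F12 can give over 90%. I'd undersell both, and have no idea what I'd missed in the other three. With no known mechanism, I can't reason my way to one recipe that suits them all.

So I'll cross base medium with passaging before ranking anything. Five factors in LaSR basal, mTeSR and plain DMEM/F12, each replated or undisturbed, make thirty conditions, plus uninduced controls. All will come from E8 and start at about 10% confluence, with at least 500 ng/mL doxycycline. For replating, I'll use Accutase on day 2 and seed about 18,000 cells/cm² on laminin-511 fragment, with 5 µM Y-27632 and continued induction.

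I'll read the three markers separately. I'll also record cell counts and the fraction of each suspension replated, so that I can compare the factors at their best by converted cells per starting cell as well as by percentage.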